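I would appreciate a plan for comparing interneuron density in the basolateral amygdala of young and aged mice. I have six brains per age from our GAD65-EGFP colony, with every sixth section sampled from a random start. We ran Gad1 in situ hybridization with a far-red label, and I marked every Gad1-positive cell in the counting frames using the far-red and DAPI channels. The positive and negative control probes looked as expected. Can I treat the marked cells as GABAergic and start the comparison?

Yes, your counts can go straight into the usual analysis. Trouble arises with these mice when green fluorescence is used to define interneurons in the basolateral amygdala, because perhaps a third of the green cells there are principal neurons. You selected cells by their own Gad1 transcripts, so the reporter played no part in deciding what was counted. There is no reason to discount your totals or add an excitatory stain for this comparison.

1. Apply the same anatomical boundaries and positivity criteria to both ages, keeping the slides coded.

2. For each mouse, divide the number of marked cells by the tissue volume sampled, using consistent counting-frame rules.

3. Compare the two ages with the mouse as the experimental unit, and report the difference with a confidence interval.

4. Estimate the volume of the nucleus from your section outlines, since a change in volume can alter density without any change in cell number.

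Report the outcome as the density of Gad1-positive neurons, and state in your methods which channels you used for counting.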